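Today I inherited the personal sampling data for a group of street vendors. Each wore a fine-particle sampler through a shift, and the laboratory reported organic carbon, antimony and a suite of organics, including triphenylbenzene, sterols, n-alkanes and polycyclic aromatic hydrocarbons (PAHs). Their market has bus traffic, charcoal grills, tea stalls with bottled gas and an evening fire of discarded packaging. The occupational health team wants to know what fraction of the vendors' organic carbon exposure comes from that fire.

My first decision is which sources belong in the chemical mass balance. Ranking them by organic carbon (OC) would eliminate the tea stalls, but the model works on markers: C_i = Σ_j F_ij S_j, where S is source OC and F is marker per unit OC. I should therefore rank by F_ij S_j/C_i for every marker.

Gas exhaust can carry so much PAH per unit OC that a replacement source needs many times more carbon to supply the same amount. The packaging fire could become that replacement. Having triphenylbenzene does not make me safe, because the solver will accept a miss on one compound to reduce misses on others.

So bottled gas goes into my base case, represented by natural gas if I cannot find an LPG profile. I will fit triphenylbenzene, PAHs and both odd and even alkanes together. The modified pseudo-inverse normalized matrix will show how far the fire depends on benzo[ghi]perylene and the C30 and C32 alkanes. I also need collinearity diagnostics, and if I exclude an inseparable source, I must say its carbon could be elsewhere or unassigned.

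Next I will repeat the calculation with gas alone deleted and tabulate all sources, residuals, R² and χ². In ambient air, waste burning can climb by one-third to two-thirds while the diagnostics barely respond. That rests on little evidence, and personal samples may differ. Too much predicted triphenylbezene is my warning sign, and a smaller unassigned fraction is no reassurance.

Then I will vary the waste and biomass profiles separately, including a smoldering waste profile and checking stigmastanol before considering dung. Finally, I will plot logged triphenylbenzene against logged antimony as a loose qualitative check. The team gets the base value and the spread across runs. Gas comes out only if its share of every marker proves small.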